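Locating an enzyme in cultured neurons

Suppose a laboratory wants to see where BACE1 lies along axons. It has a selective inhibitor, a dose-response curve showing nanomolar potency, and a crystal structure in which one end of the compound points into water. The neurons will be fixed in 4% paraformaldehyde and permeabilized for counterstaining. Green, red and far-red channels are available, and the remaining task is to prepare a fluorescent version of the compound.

An image of this kind records probe molecules that bind the active site and remain through washing. The fraction of sites initially filled is c/(c + Kd), where c is free probe concentration. This Kd belongs to the whole conjugate. Because the fluorophore rivals the inhibitor in size, its identity can change potency by two orders of magnitude, even when the attachment point faces water. Selecting a color for low autofluorescence can therefore sacrifice the signal itself.

Begin with a sulfonated rhodamine, preferably Alexa488, with Alexa568 as a second color. A conjugate of the cyanine Alexa647 may label live overexpressing cells yet fail after fixation. Support for this ranking is limited, and silicon rhodamine can also impair binding, so always measure conjugate and parent in the same assay, including probe-only blanks.

Next, stain the fixed neurons with 100 to 300 nM probe for 15 minutes at room temperature and titrate for contrast. Include unfixed cultures, and if only these stain, try labeling before fixation. Establish specificity with knockout neurons and preincubation with about 2 µM unlabeled inhibitor.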